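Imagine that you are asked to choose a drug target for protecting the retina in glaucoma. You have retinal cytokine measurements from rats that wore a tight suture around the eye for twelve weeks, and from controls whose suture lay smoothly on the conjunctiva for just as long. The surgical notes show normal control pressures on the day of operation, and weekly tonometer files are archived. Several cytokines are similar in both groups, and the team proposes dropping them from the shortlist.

Before you drop anything, open those tonometer files. Your shortlist assumes that the controls had normal pressure for twelve weeks. Yet a smoothly fitting loop can bring on sustained hypertension after about a month, even in mature rats. A cytokine that responds to pressure could then be elevated in both groups and look irrelevant.

Fix a criterion before looking, such as requiring 80% or more of each control's readings to fall under 20 mmHg, and check that cutoff against baseline. Plot each eye over time, report the failures, and rank your targets again using the controls that pass. Do not move the failures into the tight group, because slow and sudden pressure rises can produce different cytokine responses despite similar cell loss. Failure rates are poorly established, but you could lose half or more.

If too few remain, repeat the comparison with spare animals and very slack sham loops that stand visibly clear of the conjunctiva once knotted. Validate them with weekly awake readings at a consistent hour, and then choose your target.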